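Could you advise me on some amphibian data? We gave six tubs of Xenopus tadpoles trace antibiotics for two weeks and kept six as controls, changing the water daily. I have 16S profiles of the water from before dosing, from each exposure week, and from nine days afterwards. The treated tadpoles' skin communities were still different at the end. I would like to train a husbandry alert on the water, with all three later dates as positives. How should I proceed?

Let the water's own divergence decide those labels. In fish tanks, low-dose shifts can take two weeks to appear and fade within a week of washout while skin stays altered. Tadpole timing needs checking.

Using training tubs at equal read depth, run Bray–Curtis PERMANOVA against same-day controls. Call a date disturbed only if treated-to-control distances clearly exceed control-to-control and baseline distances. Label control-like washout water "no detectable disturbance", omit ambiguous dates, and record exposure separately. Otherwise, your alert may learn to flag normal water.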